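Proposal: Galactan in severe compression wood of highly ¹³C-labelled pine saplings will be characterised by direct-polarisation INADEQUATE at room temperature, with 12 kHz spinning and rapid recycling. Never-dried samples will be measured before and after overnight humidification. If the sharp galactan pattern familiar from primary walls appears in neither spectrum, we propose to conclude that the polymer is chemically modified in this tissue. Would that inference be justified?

Review: The argument reads chemistry from a signature that also depends on physical state. Identical chains can give crisp peaks when free to move and diffuse ones when packed irregularly in place. Losing the crisp version therefore need not mean that a single bond has changed.

In this tissue, ordinary β-(1→4)-galactan is relatively immobile and disordered from the outset, and its widened lines are hard to separate from cellulose. Humidification looks like a control for that, but the limited evidence suggests that extra water barely improves resolution. The proposed outcome is thus expected without any modification, and could send the authors hunting for a substituent that doesn't exist.

They should obtain the shifts by a route that tolerates broad lines. I recommend cross-polarisation proton-driven spin diffusion with 30 ms mixing, acquired and processed alike for compression wood and galactan-poor opposite wood. Subtracting the opposite-wood slices at 78.5 ppm and 69.5 ppm reads out 4-linked and terminal galactose, respectively, from their C4 signals. The scaling should start from cellulose C4 at 89 ppm and be varied to expose unstable peaks. A backbone difference with C1 near 105 ppm, C2, C3 and C5 within 72–76 ppm, and C6 near 62 ppm should be assigned as ordinary galactan, broad though it is.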